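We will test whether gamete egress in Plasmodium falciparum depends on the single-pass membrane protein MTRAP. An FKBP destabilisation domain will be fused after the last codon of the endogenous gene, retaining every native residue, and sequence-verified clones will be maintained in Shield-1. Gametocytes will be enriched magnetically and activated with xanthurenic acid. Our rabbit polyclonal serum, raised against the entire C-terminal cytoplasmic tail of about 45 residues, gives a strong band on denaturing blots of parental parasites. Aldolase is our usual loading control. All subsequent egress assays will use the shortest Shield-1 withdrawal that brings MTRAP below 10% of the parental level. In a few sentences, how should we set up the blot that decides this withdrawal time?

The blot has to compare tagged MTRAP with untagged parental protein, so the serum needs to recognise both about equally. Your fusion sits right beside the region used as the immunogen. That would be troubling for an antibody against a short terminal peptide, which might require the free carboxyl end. Is a 45-residue tail long enough to escape that problem? Nothing you have described shows that it is. The serum could recognise several internal sites, or depend almost entirely on the last few residues. Denaturation relieves shielding by a folded domain, but it cannot recreate an end that is now covalently joined to FKBP. Which kind of serum you have cannot be worked out from parental blots.

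Consider what your rule would do in the bad case. Tagged parasites would score below 10% at every time, even if nothing were degraded. Normal egress would then suggest that MTRAP is dispensable when it had never been removed. Since every later assay rests on this blot, the measurement should not depend on the tagged end.

I would obtain an antibody to the MTRAP ectodomain and first confirm that it detects the shifted fusion in gametocytes maintained on Shield-1. Then use it on washouts staggered from 72 to 0 hours before one harvest of mature, unactivated cells. Quantify against aldolase and a dilution series of matched parental lysate, and pick the shortest withdrawal that takes the initially visible fusion below 10% of parental. I am confident in that readout, although it may show that the domain regulates MTRAP poorly.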